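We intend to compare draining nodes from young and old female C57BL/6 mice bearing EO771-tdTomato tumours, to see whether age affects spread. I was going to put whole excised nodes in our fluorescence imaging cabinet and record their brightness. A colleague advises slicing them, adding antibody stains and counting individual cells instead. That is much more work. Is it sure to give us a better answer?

Yes, in that stained sections let you separate tumour cells from a major signal that the cabinet adds to them. In your model, tdTomato collects on follicular dendritic cell networks, at similar levels in mice with much or little spread. Whole-node brightness therefore exaggerates metastasis and can bury a real difference. Switching to CD45-negative events on a cytometer is no dependable escape, as those cells are CD45-negative as well.

The two readouts have not been compared directly, so I can't promise how much your answer will change, and sections can miss small deposits between levels.

Take nodes when primary tumours reach the same size in both age groups, and note how long that takes. Fix them and cut cryosections from at least three depths. Use CD21/35 to reveal the networks, IgD to show follicles and DAPI for nuclei. Reject the mesh-like reporter signal and anything within macrophages, using a macrophage marker if necessary. Follow your colleague's advice, and base the age comparison on intact, nucleated, reporter-filled cells that are negative for CD21/35.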